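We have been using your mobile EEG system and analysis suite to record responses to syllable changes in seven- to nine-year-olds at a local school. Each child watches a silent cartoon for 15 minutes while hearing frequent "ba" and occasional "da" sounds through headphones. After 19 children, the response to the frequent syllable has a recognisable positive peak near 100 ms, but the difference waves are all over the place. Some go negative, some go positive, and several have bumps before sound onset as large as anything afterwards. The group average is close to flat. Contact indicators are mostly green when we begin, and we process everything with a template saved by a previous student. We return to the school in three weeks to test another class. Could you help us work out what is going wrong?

The likeliest problem is too few clean "da" trials. Bumps before sound onset that rival those afterwards mean noise is dominating the difference waves. The frequent syllable looks better because it averages many more trials, and its clear peak suggests that recording and timing basically work. Your existing data may well be recoverable.

First, check the accepted "da" count for each child, aiming for 100 or more. If few survive, the template may have adult rejection limits. If nearly all survive, rejection may be off. Also confirm that its event codes match your presentation log and that both syllables get identical processing. As a quick test, average odd and even "da" trials separately. If they disagree, noise is the problem.

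Next, reprocess the raw recordings using a copy of the template. Start with a 0.5 to 30 Hz filter, epochs from -100 to 600 ms, and prestimulus baseline correction. Repair bad channels and correct blinks where your channel count allows, then reject epochs exceeding about ±150 µV. Examine Fz and its neighbours against averaged mastoids if available, since a nearby reference can cancel the response.

If the baselines settle and both halves agree but polarity still varies, that may be real, as children can show positive or negative mismatch responses. Inspect roughly 150 to 300 ms and the later negativity around 400 to 600 ms, using the same windows for everyone.

For the next visit, aim for about 200 deviants. At 15% deviants and one syllable every 700 ms, that takes just under 16 minutes. Keep at least two standards between deviants, recheck contact every five minutes, especially at the reference and ground, and keep the headphone band off the electrodes. Pilot this on an adult and one or two children beforehand.

If the waves remain noisy, please send us the template, trial counts, stimulus log and three de-identified raw recordings this week, leaving time to test a fix.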